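A cAMP reporter is meant to reveal whether a receptor is signalling, by tracking a messenger inside cells. Some receptors, however, drive one pathway that raises the messenger and another that lowers it. The two can cancel, leaving an active receptor apparently silent.

Sequencing a plasmid from injected zebrafish embryos can likewise make an effective gene-editing guide seem useless. Edited copies in nuclei are probably diluted by unedited ones in the cytoplasm. Both assays return one number for parts that behave differently.

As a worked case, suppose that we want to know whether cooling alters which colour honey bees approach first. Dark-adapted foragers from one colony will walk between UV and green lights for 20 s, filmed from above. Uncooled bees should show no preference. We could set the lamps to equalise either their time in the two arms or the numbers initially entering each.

Time is another net quantity, in which one influence can conceal another. Entering and staying resemble the two receptor pathways more than the plasmid pools, because they oppose each other: green gains more visitors, while UV probably compensates by keeping them longer. An existing green bias could thus pass for an effect of cooling. Fortunately, separating these components needs only the video.

Choose the second method. Equalising time dims UV until roughly two bees in three go to green first. Instead, fit the proportion entering UV first against log intensity ratio in 20 s trials, and select 0.5. Since this match is untested, require fresh bees to fall within a preset margin. Plot occupancy every second, where a UV surplus should appear, and compare cooled bees with the measured first choices of uncooled controls.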